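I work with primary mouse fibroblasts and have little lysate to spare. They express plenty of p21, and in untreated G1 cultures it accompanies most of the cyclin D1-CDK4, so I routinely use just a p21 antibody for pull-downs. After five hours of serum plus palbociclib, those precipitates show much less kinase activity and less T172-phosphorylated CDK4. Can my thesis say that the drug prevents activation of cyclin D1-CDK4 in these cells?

So far you can claim only that p21-bound CDK4 is less activated. Palbociclib appears to change which complexes carry p21, leaving the active ones p21-free and invisible to your antibody. A cyclin D1 precipitate from the same lysate may show no loss of either T172 phosphorylation or activity, because it includes those complexes and washing should remove the drug.

Pool enough cultures to precipitate p21, cyclin D1 and, if possible, cyclin D3 in parallel. Blot each for CDK4, cyclin and p21. Give the phosphorylated share of CDK4 and activity per CDK4 separately for each antibody, along with the amount recovered.

Save a little whole lysate for phospho-pRb over total pRb, which is your evidence of cellular inhibition. The p21 result alone is nonspecific, as blocking CDK2 or CDK7 also produces it.

The split between pull-downs is known from qualitative work in one human line, so verify it in mouse cells. Clear p21 from treated lysate and precipitate cyclin D1 from what remains. Preserved activity there would contradict your proposed sentence.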